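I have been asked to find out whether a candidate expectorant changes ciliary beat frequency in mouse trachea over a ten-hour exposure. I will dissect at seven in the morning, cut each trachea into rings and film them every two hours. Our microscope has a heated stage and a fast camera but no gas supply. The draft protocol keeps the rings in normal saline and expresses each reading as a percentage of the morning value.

The bath has to change first. In warm saline, beating stops within about six hours. Potassium alone buys about two good hours, and glucose prevents the later slowing. Per liter, I will dissolve 8.77 g NaCl (150 mM), 0.309 g KCl (4.15 mM) and 1.80 g anhydrous D-glucose (10 mM). This sustains frequency for twelve hours without added calcium, magnesium or buffer, although I would add calcium or buffer if the drug's action depended on extracellular calcium or controlled pH.

I will dissect in it too, since cold saline immediately silences many cells, and hold the rings at 37.5 °C without CO₂.

The morning baseline would also mislead me. With glucose, frequency climbs by roughly a third, which could pass for stimulation. Each treated ring therefore needs an untreated partner from the same mouse, filmed at the same hour.

Evidence for this recipe is thin, so I will first run a ten-hour pilot beside L-15 with 10% fetal bovine serum, checking drift, pH, viability, beating cell counts and bead flow.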